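Western blotting is often used to ask whether a protein carries an attached group, such as phosphate. When subunits remain assembled in the loading detergent, however, the antibody may never reach that group. The protein appears unmodified until prolonged treatment releases the individual subunits.

Tests for lipid anchors have a similar weakness. An anchored protein should move from water into detergent, but part of an aggregated sample stays in the water, probably with its lipid enclosed. Unfolding it first corrects this. In each assay, preparation determines how much of the target is available for detection.

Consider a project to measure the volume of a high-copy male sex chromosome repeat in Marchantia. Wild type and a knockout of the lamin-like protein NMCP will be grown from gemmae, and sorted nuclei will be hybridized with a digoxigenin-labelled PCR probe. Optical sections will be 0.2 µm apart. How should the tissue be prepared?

Preserving three-dimensional shape calls for crosslinking, which deliberately creates a resistant assembly around the target. The repeat corresponds to the phosphate or lipid, and fixed chromatin to the surrounding protein. Obstruction is only a proposed explanation here, but the failure is real: routine formaldehyde fixation can leave the knockout without signal while wild type works. Optimizing on wild type alone could therefore cost the whole comparison.

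The protein assays undo the covering, whereas the remedy here is to limit fixation. Begin with 0.1% formaldehyde for both genotypes, making 20 mL with 125 µL of 16% stock. Thirty minutes under vacuum is conventional. This concentration reveals the mutant locus while wild type stays compact and peripheral, but it may not be optimal. Include 0.3% and 1% in a pilot, then measure volumes at one concentration that yields intact nuclei and high detection in both.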